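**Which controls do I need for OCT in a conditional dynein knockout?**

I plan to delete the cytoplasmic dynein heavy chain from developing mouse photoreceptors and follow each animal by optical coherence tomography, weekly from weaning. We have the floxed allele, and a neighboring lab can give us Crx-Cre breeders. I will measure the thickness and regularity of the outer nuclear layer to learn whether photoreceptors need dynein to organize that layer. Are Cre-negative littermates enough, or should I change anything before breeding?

**Best answer**

Keep the littermates, but settle the driver first. Neither they nor the scans can tell you which tissue caused a defect.

Two lines are called Crx-Cre. The 12-kb line recombines in photoreceptors and retinal pigment epithelium (RPE), and appears to act in the brain. The 219-kb BAC line recombines in neural retina, with none detectable in RPE. In mice lacking HSP90α throughout the body, deleting HSP90β with the 12-kb line gives retinal whorls, small bodies and misaligned teeth. With the BAC line, growth is normal and early layers are grossly intact, although most outer segments never form.

1. Ask which construct your neighbors have, and use BAC-Crx-Cre. Other tissues need dynein, so a distorted layer with the 12-kb line could not simply be blamed on photoreceptors.
2. Don't accept a healthy single-paralog knockout as proof of specificity. Deleting HSP90β alone leaves normal retinas with either driver, and a backup protein can hide deletion in the wrong tissue.
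3. Stain retinal sections to confirm that photoreceptors have lost the heavy chain. Inner retinal protein can mask that loss on a whole-retina blot.
4. Add histology before weaning to distinguish failed development from degeneration. Postnatal day 9 works in the BAC HSP90 double knockout, which has only a few rows of photoreceptor nuclei by day 17.

*Follow-up: Is that guaranteed to give a clean answer?*

You can rely on the difference in RPE recombination, and on sections to locate protein loss. The difference in phenotype is known for the cytosolic HSP90 pair and isn't established for dynein. Also, the whorls might come from deletion outside the neural retina, or from earlier, broader or more complete deletion within it, so regular layers with the BAC driver would not prove dynein dispensable for layering. Get the BAC breeders, and schedule early sections ahead of your first scan.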